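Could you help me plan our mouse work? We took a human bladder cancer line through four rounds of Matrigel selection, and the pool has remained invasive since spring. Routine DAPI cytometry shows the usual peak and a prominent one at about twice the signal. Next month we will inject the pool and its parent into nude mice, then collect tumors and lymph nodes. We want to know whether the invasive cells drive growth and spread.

Build the experiment around comparing what you inject with what you recover. Despite its lasting invasiveness, your pool may hold enough parental-like cells to supply almost all the tumor tissue, which size measurements would never reveal.

First, check whether the upper peak marks a separate population. Parental G2/M cells also fall there, so exclude doublets and look for another G2/M peak at twice that position. Sort the populations, retest invasion, and profile their copy numbers separately.

On injection day, measure each population's fraction in the actual suspension. Identify each by its DNA index, which is its G1 position divided by that of diploid human lymphocytes.

At necropsy, freeze part of every tumor and involved node for DNA. Mince the remainder in 0.1 M citric acid with 0.5% Tween-20, filter through 50 µm mesh, and stain with DAPI. Exclude the mouse peak below the lymphocyte standard, then compare each lesion's fractions with the starting ones.

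Confirm ancestry with a distinguishing copy-number change, since cells can lose chromosomes. Assign growth and spread only to populations actually present.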